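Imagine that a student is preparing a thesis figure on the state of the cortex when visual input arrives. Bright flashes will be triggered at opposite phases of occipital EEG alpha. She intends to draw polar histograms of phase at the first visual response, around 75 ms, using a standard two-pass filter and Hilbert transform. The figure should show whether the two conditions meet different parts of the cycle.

**1. Why might one pair of histograms mislead her?**

Two-pass filtering includes future samples. If evoked activity is carried backward by the filter, both conditions could be drawn toward one angle. With loud sounds and frontal alpha, such estimates are on target at onset but nearly aligned about 60 ms later, while causal estimates remain close to opposite. She needs to find out whether her flashes produce anything similar.

**2. What should she calculate?**

She needs both estimates on the same trials at 0 and 75 ms. For the causal one, she Fourier transforms a raw stretch ending at each time, weighting negative frequencies by zero and positive ones by two. She multiplies by the complex response of a causal band-pass at 0.75 to 1.25 times personal alpha frequency, inverts, and reads the closing sample's angle.

**3. What if both are on target initially but disagree at 75 ms?**

The triggering worked, though neither later value is established as the cortex's state. She should keep the trials and draw labeled panels for both methods at both times.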